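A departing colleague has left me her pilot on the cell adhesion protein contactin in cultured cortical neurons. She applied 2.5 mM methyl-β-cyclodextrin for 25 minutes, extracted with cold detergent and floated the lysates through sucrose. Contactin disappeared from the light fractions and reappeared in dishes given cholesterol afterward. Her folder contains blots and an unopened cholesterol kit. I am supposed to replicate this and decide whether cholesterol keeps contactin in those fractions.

The standard move would be to run the kit and treat the rescue as proof, but neither tells me everything the treatment removed. Mild cyclodextrin can displace a protein while phosphatidylcholine and sphingolipids fall and bulk cholesterol seems unaffected. Loading cholesterol might then restore order by making up for different lipids. Laboratories disagree on what gets extracted, so I have to check these neurons. Measuring several lipid classes is where my effort should go.

1. I'll plate vehicle, treated, add-back and time-matched recovery dishes beside the gradient dishes, using at least three independent cultures. Recovery dishes will show whether contactin returns unaided.
2. I'll wash and homogenize the cells, remove nuclei, and collect membranes at 100,000 × g for an hour without detergent. I'll assay protein and cholesterol, and blot total contactin and flotillin to separate movement from loss.
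3. I'll make chloroform-methanol extracts from every condition and quantify phosphatidylcholine and sphingolipids by mass spectrometry.
4. I'll put each lipid on a per-milligram-of-protein basis and compute its loss as 1 − treated/vehicle. Percentages alone could fool me, since removing one class raises the shares of the rest.
5. I'll run the gradients at her dose even if cholesterol reads flat. For contactin and flotillin, I'll divide light-fraction signal by the sum over all fractions.

The lipids will decide my wording. If cholesterol falls alone, and add-back returns both it and contactin to baseline, cholesterol loss is a supported cause. If other lipids fall, or I can't measure them, I'll say the displacement was cyclodextrin-sensitive and reversed by cholesterol loading. I'll also look for excess cholesterol or lingering deficits after add-back, as either could signal compensation.

A flat reading won't exclude cholesterol, because a loss at the cell surface could be hidden in the total. To establish its role, I'll reduce its synthesis and look for the same shift.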